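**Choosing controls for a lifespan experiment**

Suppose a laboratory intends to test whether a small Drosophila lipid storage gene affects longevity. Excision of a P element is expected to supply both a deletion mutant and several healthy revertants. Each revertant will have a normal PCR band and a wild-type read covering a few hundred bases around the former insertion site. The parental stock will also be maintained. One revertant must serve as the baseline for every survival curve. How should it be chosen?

Every comparison will rest on one chromosome whose gene is mostly unread. A clean insertion site says nothing about the flanks, and a routine gel cannot detect a difference of a few bases.

Apparently precise excisions can carry tiny indels 1–2 kb from the site. This is known only from lethal excisions of one insertion at *acal*, and whether healthy revertants carry such changes is not established. Sequencing is nevertheless a cheap precaution before months of survival measurements.

Prepare DNA from homozygotes of each revertant and from the parental stock. Sequence overlapping amplicons covering the transcribed region and flanks, about 5 kb for a small gene. Compare directly with the parent, because the reference assembly cannot distinguish new changes from existing polymorphisms. Confirm differences by independent PCR, without assuming that they affect function.

Should a sibling line prove recessive lethal despite a clean site, cross it and the parent to a spanning deficiency before discarding it, as it may be a useful allele. For the lifespan baseline, choose a healthy revertant whose gene and flanks match the parent.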